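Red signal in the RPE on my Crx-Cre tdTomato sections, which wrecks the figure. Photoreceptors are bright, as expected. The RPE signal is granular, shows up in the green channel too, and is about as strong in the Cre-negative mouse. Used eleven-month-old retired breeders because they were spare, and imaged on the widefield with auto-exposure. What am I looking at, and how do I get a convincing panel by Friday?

You're almost certainly looking at lipofuscin, the autofluorescent material that accumulates in RPE with age. It is granular, glows in several channels and doesn't depend on Cre, whereas tdTomato fills the cell smoothly, including the nucleus. Auto-exposure makes it worse by brightening the negative until background looks like signal.

For Friday, reimage the slides you have, on a confocal if possible. Excite at 561 nm and collect a narrow band, around 570 to 610 nm. Set the exposure so that Cre-positive photoreceptors sit just below saturation, then use identical acquisition and display settings for the negative. Native tdTomato is usually so bright that the RPE fades considerably, even on a widefield. Capture green too, so that lipofuscin appears in both channels of the merge while the reporter stays red.

If it still distracts, treat spare sections from both mice with TrueBlack, diluted to 1X in 70% ethanol, for 30 seconds. Rinse in PBS and use an aqueous mountant, avoiding detergent afterwards. Sudan Black B at 0.1% in 70% ethanol for about ten minutes also works, but adds far-red background. Either can dim tdTomato, so try one slide today. Spectral unmixing is the fallback, with the Cre-negative RPE as your reference.

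The cleanest panel would come from mice aged one to two months, which have little lipofuscin. If you have a pair and three days, fix for an hour in 4% PFA, cryoprotect overnight in 30% sucrose, then section and image.

Show both genotypes side by side with DAPI, and identify the autofluorescence in the legend. Before calling the RPE negative, check at matched exposure for smoothly filled, red-only cells absent from the control, since lipofuscin could hide patchy recombination. You would expect some with the 12-kb promoter Crx-Cre but not with BAC-Crx-Cre, so name your line in the legend too. Some labelled bipolar cells are expected with Crx-Cre.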